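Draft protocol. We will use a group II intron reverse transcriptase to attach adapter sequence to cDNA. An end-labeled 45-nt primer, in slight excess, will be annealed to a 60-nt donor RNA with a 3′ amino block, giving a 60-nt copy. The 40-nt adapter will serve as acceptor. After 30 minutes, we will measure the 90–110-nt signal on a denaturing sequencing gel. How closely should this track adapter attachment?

Comments. Resolution is the obvious concern, but a sequencing gel easily separates 60 nt from 100 nt.

What troubles me is that position alone will name the product. Whenever related molecules can reach one position, their signals add, and the expected molecule gets the credit. Blots of the cell-death protein gasdermin D suffer this way: two fragments run almost together, only one matches the pore-forming form, and measuring both exaggerates activation.

Your window can likewise hold cDNA with no adapter, so expect it to overstate attachment by an unknown amount. This enzyme can jump to the end or interior of another donor despite the block. Free primer also appears to start directly at template ends, giving about 105 nt on your donor. Only the adapter-containing share should count, so add these steps.

1. Run no-acceptor and primer-plus-acceptor controls, inspecting the former near 100 nt.
2. Excise each longer region, amplify it without relying on adapter sequence, and obtain about 100 independent reads.
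3. Multiply each region's intensity by the fraction of reads in which a properly primed, complete donor copy continues into adapter, and sum these values as your attachment signal.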